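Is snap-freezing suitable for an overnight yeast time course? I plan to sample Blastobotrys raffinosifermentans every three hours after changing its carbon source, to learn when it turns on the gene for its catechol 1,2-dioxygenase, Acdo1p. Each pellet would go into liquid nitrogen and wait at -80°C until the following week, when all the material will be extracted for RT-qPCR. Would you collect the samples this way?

Best answer: Yes. Freezing becomes a problem when you want to measure how fast Acdo1p converts catechol. Liquid nitrogen destroys that activity in both lysate and purified preparations, so enzyme assays call for fresh, unfrozen lysate, made without cOmplete EDTA-free cocktail, which also suppresses it.

Your pellets are all going to RT-qPCR, however, and measuring a transcript does not require its protein to work. Rapid freezing helps preserve the RNA as it stood at each time point. Harvest quickly, snap-freeze and keep the pellets at -80°C until extraction, as planned.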